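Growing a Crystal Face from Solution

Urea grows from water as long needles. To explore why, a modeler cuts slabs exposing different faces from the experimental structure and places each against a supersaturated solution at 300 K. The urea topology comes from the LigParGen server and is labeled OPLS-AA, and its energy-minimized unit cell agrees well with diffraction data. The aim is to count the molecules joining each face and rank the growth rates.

Before running any slab, establish that the bulk crystal survives in this model. Tabulated OPLS-AA assigns charges by atom type, but LigParGen calculates them for each molecule, effectively creating a different force field. For urea, expect its room-temperature crystal to become a dense amorphous solid, leaving no face to grow. This is more serious than a preference for another polymorph. Minimization can miss it because it only finds a nearby energy minimum, without thermal motion.

1. List the generated and tabulated charges together. Much larger differences between hydrogen-bonding atoms are a warning. Carry the tabulated model through every step as a control.
2. Run a periodic crystal of about 5 × 5 × 5 cells for at least 10 ns at 300 K and ambient pressure, scaling each axis independently. This is the decisive test.
3. Examine the trajectory. Equivalent axes should fluctuate around one mean, and lasting separation with retained order signals distortion. Disordered molecules form an amorphous solid if they neither translate nor rotate, and a melt if they are mobile. Excess density of 10–20% alone does not disqualify an ordered urea crystal.
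4. Once order is confirmed, calculate E(crystal)/N − E(isolated molecule) from mean potential energies, for N molecules, and compare its magnitude with the sublimation enthalpy. Even amorphous urea can match that value.
5. Repeat from another polymorph and at higher temperatures to reveal trapping. Periodic crystals superheat, so this gives no melting point.
6. With one water model, check density, radial distribution functions and diffusion (one-sixth of the mean-square displacement slope) from dilute to supersaturated solution. Dense, sluggish solutions suggest overbinding.

Build the slabs with a model that passes in both phases. Tabulated OPLS-AA and the charge-optimized GAFF-D3 are good candidates. LigParGen's much stronger charges probably cause the collapse, but the evidence is limited to short urea simulations with fixed cell angles, so test other compounds individually.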